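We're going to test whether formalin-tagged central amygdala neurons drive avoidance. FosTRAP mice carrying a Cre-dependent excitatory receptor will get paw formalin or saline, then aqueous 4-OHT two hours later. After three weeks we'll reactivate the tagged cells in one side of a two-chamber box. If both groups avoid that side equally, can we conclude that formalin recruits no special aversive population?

No. You would be comparing two active treatments, and when the reference produces an effect of its own, a tie can conceal a real one. A protein that damages red blood cells can likewise score zero against plain buffer, because buffer alone causes lysis, which added protein probably helps to prevent.

At two hours, saline injection still labels central amygdala neurons, because handling and puncture leave CreER behind. Both groups would therefore express your receptor in those cells. If they cause avoidance, they could mask whatever formalin's neurons add. You could say only that the groups were indistinguishable.

Tag at five hours instead, for example at 15:00 after a 10:00 injection. By then saline labeling is close to baseline, while formalin labeling holds up. That interval is a supported starting point and no proven optimum, so include mice given only 4-OHT. Confirm that saline counts approach theirs and formalin counts exceed both before you interpret the behavior.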